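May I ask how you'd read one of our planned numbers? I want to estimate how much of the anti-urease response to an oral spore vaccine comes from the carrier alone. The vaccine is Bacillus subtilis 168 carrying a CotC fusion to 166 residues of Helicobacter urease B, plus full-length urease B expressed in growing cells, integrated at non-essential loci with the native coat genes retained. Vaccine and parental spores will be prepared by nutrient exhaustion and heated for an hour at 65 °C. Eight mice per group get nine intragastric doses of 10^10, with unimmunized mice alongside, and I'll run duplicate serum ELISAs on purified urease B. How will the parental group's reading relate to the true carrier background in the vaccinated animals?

Let's start with what could make a mouse given parental spores read positive on urease B. We have ordinary serum binding to the plate, any general rise in antibody from repeated spore dosing, and antibodies to Bacillus proteins that cross-react with the coating antigen. The unimmunized mice give us the first, and the parental group adds the other two.

One candidate for cross-reaction is B. subtilis's own urease, whose large subunit is related to Helicobacter urease B. But both strains carry it, so whatever it contributes should be represented in our control. We would also expect that contribution to be small, since it is not a major spore surface protein and the carrier grows only to a limited extent in the gut.

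Next we ask whether engineering has changed the carrier enough to spoil the match. A coat fusion could alter spore survival, germination or exposure of other antigens. Here, though, the native coat genes remain, the insertions are at non-essential loci, and the fusion adds a modest fragment to one coat protein. Both preparations undergo the same sporulation and heating, which kills remaining vegetative cells, and both are given at the same dose. To mislead us, the modification would have to change substantially a background that was already a sizeable part of the signal. We have no good reason to expect either condition, let alone both.

So we can read the parental group as a fair estimate of the carrier background in vaccinated animals, with no expected systematic shift of consequence. It will most likely sit at or slightly above the unimmunized reading. Comparing sera at a common dilution within the assay's linear range, we take parental minus unimmunized as the carrier contribution, and vaccine minus parental as the response attributable to the added urease B, from the coat and vegetative forms together.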